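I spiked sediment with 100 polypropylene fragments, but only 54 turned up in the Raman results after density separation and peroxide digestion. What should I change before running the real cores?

I would change the transfer after density separation first. Polypropylene floats in any of the usual brines, but it clings to glass at the waterline and gets left behind on pouring. Use an overflow separator, extract three times with thorough stirring, and rinse the walls, sieves and funnel with filtered 0.01 to 0.1% Tween 20, followed by water.

Before repeating anything, count the fragments on your existing filter under a microscope. If you can recognise nearly 100, the loss is in the Raman step. Refocus on the missed ones, lengthen the exposure and try 785 nm if they fluoresce. Split the sample across filters if residue is burying them. If you used a fast map, weak spectra may have gone unassigned. This varies between setups, so overlay the map on the optical image, and if it misses fragments, locate them optically and take one longer spectrum from each centre.

If only about 54 are there, re-extract the leftover sediment and rinse the glassware onto a separate filter to see where the rest went. Fragments held in the sediment call for better dispersal, or digestion before separation if it is rich in organics. Peroxide is unlikely to destroy polypropylene at 40 to 50 °C, but its foam strands particles, so add it gradually in a tall beaker.

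Then run three spiked sediments and a blank, using coloured fragments in your target size range and including a dense polymer such as PET. Start the cores once recovery is consistently around 80% or better, and report that recovery with your results.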